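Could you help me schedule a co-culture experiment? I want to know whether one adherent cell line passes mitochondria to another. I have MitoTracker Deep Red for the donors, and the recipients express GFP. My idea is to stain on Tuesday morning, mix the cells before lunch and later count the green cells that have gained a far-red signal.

Move the staining to Monday. Freshly labeled donors keep releasing dye even after rinsing, and it lights up the recipients' own mitochondria, which you would count as transfer. After staining, rinse with PBS, wash five times with medium and leave the donors attached in dye-free medium for 24 hours, or at least overnight. On Tuesday, discard that medium, rinse, harvest and wash the pellet twice before mixing. This timing has support in few cell types, so check that recipients stay unstained when a 0.4 µm insert separates them from your donors.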